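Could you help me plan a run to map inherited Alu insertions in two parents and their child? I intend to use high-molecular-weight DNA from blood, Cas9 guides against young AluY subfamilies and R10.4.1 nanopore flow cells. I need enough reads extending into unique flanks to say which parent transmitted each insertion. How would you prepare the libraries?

What stands out is that you have genomic DNA and a newer pore chemistry, which affects how much you can borrow from Alu work on cDNA. In amplified human cDNA on R9.4.1, the standard dephosphorylation-only preparation leaves adapter sitting in over half the pores. A prior 3′ block clears nearly all of it, protease after cleavage boosts yield about fourfold, and the pair gives around fortyfold more data early on. Neither benefit has been established for your material or flow cells, so let your own pores guide you.

Open the report from any comparable dephosphorylation-only run, or do a pilot, and examine the pore states for minutes 0 to 30. If a large fraction show adapter, make the complete procedure your first attempt:

1. Mix 2 µg DNA with 20 U terminal transferase, 0.1 mM ddGTP and 0.25 mM CoCl₂ in 50 µL of 1× transferase buffer. Hold at 37 °C for two hours and 75 °C for 20 minutes. Recover on beads into 24 µL water.
2. Add 3 µL each of Quick CIP and 10× CutSmart. Incubate for 30 minutes at 37 °C, then five minutes at 80 °C.
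3. Cleave with 10 pmol Cas9-guide complex at 37 °C for 15 minutes.
4. Treat with 1.5 µL thermolabile protease (Qiagen 19155) for 10 minutes at 56 °C, followed by 15 minutes at 70 °C.
5. Tail with 5 U Taq and 1 µL of 10 mM dATP at 72 °C for five minutes. Ligate your kit's adapters, then purify using 0.4× beads and Short Fragment Buffer.

If little adapter appears, drop the block. Barcode one aliquot treated with protease and one without, sequence them as a pool, and adopt digestion if its barcode gives more data.

Begin with the pore check on spare parental DNA, and use the resulting choice for all three relatives.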